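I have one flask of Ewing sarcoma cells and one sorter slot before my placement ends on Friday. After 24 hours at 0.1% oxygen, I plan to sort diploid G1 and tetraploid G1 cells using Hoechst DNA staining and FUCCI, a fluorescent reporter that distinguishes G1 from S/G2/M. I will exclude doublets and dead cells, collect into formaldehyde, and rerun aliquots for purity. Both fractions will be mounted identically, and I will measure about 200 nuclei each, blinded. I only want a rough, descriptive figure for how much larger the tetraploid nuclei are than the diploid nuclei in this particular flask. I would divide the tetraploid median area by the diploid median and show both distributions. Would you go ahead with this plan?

A single flask and 200 nuclei per fraction are adequate for a rough description of that flask. The ratio does depend, however, on a tetraploid cell containing a tetraploid nucleus. The sorter measures DNA per cell, whereas the microscope measurement is per nucleus.

A cell can reach G1 with doubled DNA by skipping or slipping out of mitosis, which often leaves one large nucleus. It can also fail cytokinesis, which leaves two diploid nuclei. Both types would show the same Hoechst total and G1 colour. A rounded binucleate cell can pass a doublet gate, and a purity rerun would accept it again. If half the sorted cells were binucleate, two thirds of the measured nuclei would be diploid, pulling the ratio towards one. Nothing stated establishes which route predominates here, so this is a real risk even for a rough figure.

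Hypoxia raises another possibility, since fluorescent proteins need oxygen to mature and diploid G2 cells might lose their identifying colour. Those cells should already have degraded the G1 reporter, however, so they would tend to be dark and fall outside an ordinary G1-positive gate. Harvesting and Hoechst staining in air also allow some recovery. This does not justify redesigning the sort. Fixation and mounting can alter area, but identical handling should largely cancel that effect at the precision wanted.

Only the number of nuclei per cell calls for a change, and it needs no extra cells or sorter time. The sort should go ahead, with a transmitted-light image taken alongside each nuclear image so that nuclei can be assigned to individual cells during blinded scoring. The median ratio and both distributions should come from mononucleate cells, with the proportion of binucleate or multinucleate cells reported beside them. If those cells turn out to dominate, their summed nuclear area per cell should be shown separately under that label. Scored this way, the experiment is very likely to give an interpretable figure by Friday.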